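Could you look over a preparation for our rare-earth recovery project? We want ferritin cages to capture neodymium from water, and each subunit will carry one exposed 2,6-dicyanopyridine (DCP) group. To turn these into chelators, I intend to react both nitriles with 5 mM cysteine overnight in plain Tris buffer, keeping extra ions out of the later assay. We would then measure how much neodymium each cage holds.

Use 0.5 M cysteine with 300 mM NaCl for 30 minutes at pH 7.5 and 25 °C, including 10 mM TCEP to prevent cystine precipitation. Your mixture risks leaving the chelators unbuilt. On GB1, 10 mM cysteine overnight converts neither nitrile without salt and only one with 300 mM NaCl, which possibly screens repulsion involving cysteine's carboxylate. Ferritin need not respond identically, so measure the intact subunit mass. A gain of 104 Da over the DCP-subunit means half-finished sites. Wash out the salt and begin neodymium capture only once the gain is 208 Da.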